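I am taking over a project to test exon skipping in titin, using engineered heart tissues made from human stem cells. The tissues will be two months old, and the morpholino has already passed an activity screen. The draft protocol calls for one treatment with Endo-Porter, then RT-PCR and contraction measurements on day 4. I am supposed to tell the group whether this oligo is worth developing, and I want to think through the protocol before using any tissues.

A faint band and unchanged force on day 4 could have me writing off an oligo that needed longer. Mature human retinal organoids take four weeks to build up PROM1 exon 4 skipping with this delivery method. Heart tissue may not behave that way, so I will treat the delay as a possibility to test before I increase the concentration.

I'll borrow 10 µM morpholino and 6 µM Endo-Porter as starting conditions. Some tissues will get weekly doses, and others one dose with thorough washing at 48 hours. Each schedule gets its own control morpholino group and identical feeding. I'll run replicate RT-PCR at weeks 1 and 4 and check lactate dehydrogenase release against untreated tissues.

Enough skipping at week 1 would let contraction determine my endpoint. A rise after washing would show that oligo needn't stay in the medium, so I could redose only as required. Success with weekly doses alone would keep me on that schedule, and failure of both would send me back to design or delivery. Unless early skipping suffices, my recommendation waits until week 4.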